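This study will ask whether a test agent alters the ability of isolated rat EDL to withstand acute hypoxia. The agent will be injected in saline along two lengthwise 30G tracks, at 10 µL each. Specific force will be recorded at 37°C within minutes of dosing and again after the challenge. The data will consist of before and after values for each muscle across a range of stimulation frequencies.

The primary comparison will be between the agent and saline injected in exactly the same way. The needle procedure itself takes about 30% off maximal specific force, so a comparison with untreated muscle would charge that loss to the agent. Power calculations will accordingly assume a vehicle baseline of 70% of uninjected force.

Time-matched untreated and needle-only groups will support two secondary contrasts. Needle-only against untreated will estimate the effect of the whole procedure, and saline against needle-only will estimate the effect of the fluid. Passes and handling will be standardized. All contrasts will use contractions at 100–200 Hz, because twitches and 60 Hz contractions can miss the deficit.

Retention will be calculated for each muscle as force after hypoxia divided by its post-injection baseline, with the corresponding time point used for untreated muscles. Saline-injected and untreated muscles retain similar fractions, so retention alone would conceal their different strengths. We will therefore report absolute specific force beside retention, and attribute an effect to the agent only where it differs from injected saline.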